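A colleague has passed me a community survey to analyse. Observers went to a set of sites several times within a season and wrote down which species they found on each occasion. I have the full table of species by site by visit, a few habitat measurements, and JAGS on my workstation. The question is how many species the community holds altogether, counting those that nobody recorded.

What I need to know first is how complete the fieldwork was, because that determines which trouble to expect. I will pilot a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior. Drawing occupancy ψ and detection p from its community distributions, I can average [1 − ψ(1 − (1 − p)^J)]^S, for S sites and J visits, to get the fraction missed.

Suppose it is almost zero. That is where richness has its worst R-hat, beyond 1.5 and occasionally infinite, because the inclusion indicators rarely change. Simply running longer may achieve little. I should disperse the initial indicators, judge hyperparameter convergence on its own, read each richness trace and disclose chains that stay stuck.

Suppose instead that it exceeds roughly 15–20%. Mixing will probably be fine, but the estimate will be broad and often inflated. I would then say only that species may have been missed, without trusting the count.

Either way, I want to compare priors and habitat covariates. If I change sampler or parameterization, I must recheck the traces, since this pattern may not carry over.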